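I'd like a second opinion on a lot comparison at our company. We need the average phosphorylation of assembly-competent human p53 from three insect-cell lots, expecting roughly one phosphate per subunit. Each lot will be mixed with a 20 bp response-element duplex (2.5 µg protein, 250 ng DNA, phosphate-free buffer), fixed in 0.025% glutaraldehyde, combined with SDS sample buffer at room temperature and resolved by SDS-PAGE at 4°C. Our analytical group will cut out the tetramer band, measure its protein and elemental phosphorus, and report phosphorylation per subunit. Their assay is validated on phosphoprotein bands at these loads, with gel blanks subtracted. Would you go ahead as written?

Elemental analysis counts all phosphorus in the slice, whatever its source. Phosphate-free buffer and gel blanks deal with reagent background, and validation at these loads covers sensitivity. Neither accounts for material that p53 itself carries into the band, and here it has deliberately been given DNA to bind.

At about 44 kDa per subunit, 2.5 µg of p53 is roughly 57 pmol of subunits, or 14 pmol of tetramer. The 250 ng of duplex is about 20 pmol, enough to occupy every tetramer. Each duplex contains about 40 phosphorus atoms, so full occupancy adds about ten per subunit. Retention on only a tenth of the tetramers would double the expected result.

The question is then whether SDS removes essentially all the DNA. Ordinarily it would, and a free 20 bp duplex would run far ahead. Glutaraldehyde is also inefficient at linking protein to duplex DNA. However, it can crosslink the subunits while they grip the response element, stabilising the bound structure without any covalent bond to the DNA. With no heating and a cold gel, some of those complexes could plausibly survive. The retained fraction is uncertain, but even a few percent matters. Nor would the error reliably cancel between lots, since a lot with better DNA binding could appear more phosphorylated.

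The risk of an inflated result is substantial, so the procedure should not go ahead as written. Omit the duplex, because p53 tetramerises through its own oligomerisation domain and assembly competence does not require DNA. Confirm on one lot that fixation still gives enough tetramer band for the validated assay, then compare all three lots using those DNA-free bands.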